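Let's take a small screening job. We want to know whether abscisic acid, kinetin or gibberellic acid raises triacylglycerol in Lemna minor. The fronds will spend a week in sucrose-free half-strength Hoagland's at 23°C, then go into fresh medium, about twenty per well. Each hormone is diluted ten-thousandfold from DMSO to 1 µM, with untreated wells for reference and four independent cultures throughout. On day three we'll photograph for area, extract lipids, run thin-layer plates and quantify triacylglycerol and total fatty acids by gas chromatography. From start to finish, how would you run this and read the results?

I'm measuring fatty acid methyl esters from a scraped band, so any co-migrating acyl lipid counts. Hexane, ether and acetic acid should separate triacylglycerol cleanly from free fatty acids and membrane lipids, which standards will confirm.

Could DMSO raise it with inactive hormones? The dilution leaves 0.01%, roughly 1.4 mM, well below levels that usually disturb plants, so I wouldn't expect a measurable shift. A solvent effect would also appear across all three treatments. Matching it in the reference wells costs nothing, but the comparison stands.

The denominator matters more. Abscisic acid can slow expansion and increase starch, so unchanged oil could look higher per area or lower per dry weight. Measuring total fatty acids lets me check that.

I'd run it as planned under uniform light, photograph on days zero and three, then blot, freeze-dry and weigh, pooling wells within cultures if material is scarce. I'd quench lipases in hot isopropanol, add triheptadecanoin and extract with chloroform and methanol. One aliquot gives total fatty acids, and the other goes on the plate, with both transmethylated for chromatography. I'd call a hit when triacylglycerol rises both per dry weight and as a share of total fatty acids, reporting growth alongside. Inactive hormones should match untreated wells.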